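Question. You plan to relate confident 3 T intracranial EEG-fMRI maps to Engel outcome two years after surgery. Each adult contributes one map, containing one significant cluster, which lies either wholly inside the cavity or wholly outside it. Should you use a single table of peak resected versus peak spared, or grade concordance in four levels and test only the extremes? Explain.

Model answer. A two-way split can weaken an association if either group conceals members with different prospects. In intracranial EEG-fMRI, "peak spared" can combine maps with nothing resected, which suggest poor outcome, and maps with a weaker cluster resected, whose patients often do well. Reports are mixed, so this needs checking wherever such maps occur.

That dilution requires intermediate cases, however. These maps have no second cluster to resect, and none straddles the cavity's edge. Both partial grades would be empty.

Use the single table, which already compares full concordance with full discordance. Apply Fisher's exact test to Engel I–II versus III–IV, including every map.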